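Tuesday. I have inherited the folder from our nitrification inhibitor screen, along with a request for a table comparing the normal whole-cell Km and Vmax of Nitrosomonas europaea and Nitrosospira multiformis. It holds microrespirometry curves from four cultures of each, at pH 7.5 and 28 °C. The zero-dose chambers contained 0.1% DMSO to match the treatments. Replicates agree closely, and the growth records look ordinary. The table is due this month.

I can't assume zero dose means uninhibited. That much DMSO can pull both apparent parameters down by roughly a tenth to a third with growth untouched. N. multiformis seems the more sensitive, so the species comparison itself could be distorted. Tight replicates won't expose a shared bias, and Vmax/Km could hide it. Reports are mixed, so I have to measure it in our strains.

I'll split four independent washed cultures per species into plain medium and 0.1% DMSO, then run paired curves to saturation at the original pH and temperature. After fitting each curve, I'll calculate DMSO-to-plain ratios for Km and for Vmax. The 95% limits come from exponentiating mean ± 3.18 × SD/√4 of the log ratios.

I'm fixing my tolerance now at 0.90 to 1.10. A species' old controls qualify only if both intervals fit inside it, whatever the p-values say.

The table gets solvent-free means and intervals, with Km labeled as total ammonium and solvent bias listed separately. Meanwhile, I'm marking the folder "in DMSO, probably low."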